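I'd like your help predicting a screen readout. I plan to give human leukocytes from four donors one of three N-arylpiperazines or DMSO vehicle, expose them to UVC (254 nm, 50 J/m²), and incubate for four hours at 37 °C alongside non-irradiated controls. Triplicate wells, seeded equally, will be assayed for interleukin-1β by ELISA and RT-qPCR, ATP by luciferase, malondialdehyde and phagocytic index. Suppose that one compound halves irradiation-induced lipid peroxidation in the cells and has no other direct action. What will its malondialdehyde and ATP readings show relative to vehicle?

Malondialdehyde is a product of lipid peroxidation, so it should follow the compound's action fairly directly. Only the irradiation-induced portion is halved, however, and the basal signal remains. ATP is less directly linked, because it reflects the number of surviving cells and their metabolic state.

One risk is that the compound, being present during exposure, absorbs 254 nm light and shields the cells. At a typical screening concentration of 10 µM, with a few millimetres of liquid and an absorption coefficient of roughly 10,000 per molar per centimetre, the loss of light would be only around 5 to 10%. That is too little to explain a halving, and the supposition of no other direct action excludes substantial shielding anyway.

A second risk is assuming that less peroxidation must restore ATP in proportion. UVC damages DNA directly, and the resulting transcriptional arrest and apoptosis would proceed despite protection of lipids. An appreciable rescue would require both a substantial ATP fall by four hours and a large contribution to that fall from membrane oxidation. At 50 J/m², much of the cell death is likely to come later, leaving little to rescue at this time. For the same reason, unequal cell loss is unlikely to distort the malondialdehyde comparison much.

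The expected result is lower malondialdehyde than in irradiated vehicle wells, about midway between those wells and the non-irradiated controls. For example, if irradiation raises it from 1 to 2, the compound will give about 1.5, which is 25% below vehicle. A smaller induction would give a correspondingly smaller gap. ATP will most likely be close to the irradiated vehicle value, or slightly higher if peroxidation contributes to early energy loss. Unchanged ATP would be fully consistent with the compound working as supposed.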